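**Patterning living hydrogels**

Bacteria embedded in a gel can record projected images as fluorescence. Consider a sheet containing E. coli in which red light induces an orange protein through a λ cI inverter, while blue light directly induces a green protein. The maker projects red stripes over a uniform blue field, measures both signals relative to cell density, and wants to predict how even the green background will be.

Map the repressor to predict the background. Between stripes, orange is off and cI is abundant. Because cI can lower expression even without a designed target, green may be dimmest there, although competition for ribosomes predicts the reverse. Divide background-corrected green per cell within stripes by that between them. A ratio above one suggests suppression, one below suggests burden, and one near unity may conceal both. Then illuminate a sheet made with inverter-free cells. If the green striping disappears, the inverter is implicated. This behavior has little testing behind it, so check each material.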